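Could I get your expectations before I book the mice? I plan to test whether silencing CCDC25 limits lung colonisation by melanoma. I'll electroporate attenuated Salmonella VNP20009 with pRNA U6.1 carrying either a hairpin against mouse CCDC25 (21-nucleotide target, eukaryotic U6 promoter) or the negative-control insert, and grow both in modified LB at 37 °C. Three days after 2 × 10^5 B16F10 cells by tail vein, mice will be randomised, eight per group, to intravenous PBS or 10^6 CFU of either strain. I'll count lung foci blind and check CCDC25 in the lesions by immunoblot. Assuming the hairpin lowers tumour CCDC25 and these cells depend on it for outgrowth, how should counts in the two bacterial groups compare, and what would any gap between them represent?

A lung count responds to how many lodged cells grow into visible deposits. By day three, the initial seeding is largely over, so your treatment acts on survival and outgrowth. VNP20009 can itself suppress that growth through inflammation and tumour colonisation. If silencing did nothing, both bacterial groups could therefore fall below PBS, but they should resemble each other.

The main way to get a gap without silencing would be for the hairpin plasmid to change the carrier's fitness, and hence its effective dose in the mouse. However, both strains carry the same backbone, which accounts for nearly all the plasmid burden, and differ only in a short insert. U6 is a eukaryotic polymerase III promoter, so bacterial transcription should be incidental at most, and Salmonella lacks the RNA interference machinery to use the hairpin. Mimicking your effect would require a substantial, sustained difference in bacterial load, and nothing here makes that likely. Dosing by viable count also equalises the starting point, and plating some lung homogenate would cheaply confirm comparable loads.

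A real effect could be hidden if the carrier alone nearly cleared the lungs. That would require very strong suppression, whereas a single 10^6 CFU dose against aggressive B16F10 is more likely to give partial control and leave room for a further reduction. Your PBS and control-strain counts will show how much room there is.

On your assumptions, I expect fewer, and probably smaller, foci with the CCDC25 strain than with the control strain, with PBS likely highest. The gap between the bacterial groups, supported by lower CCDC25 on the immunoblot, would represent the added effect of silencing on outgrowth of already seeded cells during Salmonella treatment. The gap between PBS and the control strain represents the carrier's own contribution. I would book the mice.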